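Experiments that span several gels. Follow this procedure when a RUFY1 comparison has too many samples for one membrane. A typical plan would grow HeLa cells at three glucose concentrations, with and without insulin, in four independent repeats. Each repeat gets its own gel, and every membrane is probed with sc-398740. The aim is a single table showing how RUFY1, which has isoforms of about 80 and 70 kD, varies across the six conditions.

The choice of band in step 5 matters most, because normalizing between gels cannot remove signal from the wrong protein.

1. Lyse cells in RIPA with protease inhibitors for 30 minutes on ice to limit degradation. Clear debris at 16,000 × g for 10 minutes.

2. Measure protein so that lanes can be loaded equally. Pool a little of every lysate to make a reference that links the gels.

3. Run SDS-PAGE with a reference lane on each gel. Resolve 80 kD clearly from 70 kD so that the bands can be boxed separately. Transfer to PVDF and block overnight in 10% skim milk to reduce membrane background.

4. Apply sc-398740 for 2 hours and HRP secondary for 1 hour, both at room temperature in PBS with 0.05% Tween 20. Wash after each to remove unbound antibody. Develop by ECL, avoiding saturation, and probe α-tubulin as the loading control.

5. Measure only the 80 kD band in every lane, including the reference. Adding the 70 kD band looks reasonable because it matches the short isoform's size. In HeLa lysates, however, that band is non-specific with this antibody and survives RUFY1 knockdown. Including a constant background pulls fold changes toward one, making treatment effects look smaller. Leaving the band out avoids its signal whatever the source.

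6. Divide each 80 kD value by its lane's α-tubulin to correct for loading. Then divide by the same ratio for that gel's reference, which puts all membranes on one scale.

7. Name the result for what was measured. The short isoform is not covered, so "total RUFY1" would overstate it. Enter the values from step 6 under "long-isoform RUFY1, relative to pooled reference" and compare the six conditions using that column.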